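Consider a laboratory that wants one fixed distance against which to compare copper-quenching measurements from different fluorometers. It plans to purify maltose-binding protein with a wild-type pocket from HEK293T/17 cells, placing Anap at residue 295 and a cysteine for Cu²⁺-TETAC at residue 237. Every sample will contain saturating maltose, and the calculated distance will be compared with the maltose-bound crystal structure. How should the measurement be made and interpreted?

A distance standard is useful when its conformation under the measurement conditions is known. For maltose-binding protein, the difficulty arises when a sugar-free sample is taken to be open. The Anap-labeled protein with a wild-type pocket, purified from HEK293T/17 cells, can give closed-state FRET and show no response to maltose, despite extensive washing and ion exchange. Anyone who needs an open reference must therefore demonstrate a maltose-induced shift, and turn to the W340A mutant if the protein remains closed.

Here, however, every sample contains saturating maltose, and only the closed structure is used. Protein that was open after purification closes on binding the sugar. Protein that already read closed continues to do so. The assignment is the same in either case, whatever determined the starting state, and the ordinary procedure applies.

1. Prepare the labeled protein alongside a control that has Anap at 295 but lacks the acceptor cysteine.
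2. Equilibrate both in the same maltose-containing buffer at the same temperature.
3. Record Anap fluorescence from each, subtracting a buffer blank.
4. Add Cu²⁺-TETAC to both, let the signals settle, and record them again.
5. For each protein, divide the final signal by the initial signal. Call these ratios A for the standard and B for the control.
6. Calculate the transfer efficiency as E = 1 − A/B. Dividing by B removes losses of fluorescence unrelated to the engineered site.
7. Calculate the distance as r = R₀(1/E − 1)^(1/6), using the Förster distance R₀ for Anap and Cu²⁺-TETAC.

For illustration, suppose that A is 0.19 and B is 0.95. The efficiency is then 0.80, and the distance is about 0.79 R₀.

Neither a mutation nor a sugar-free measurement is needed for this purpose. The laboratory should keep its wild-type pocket, repeat these steps on each fluorometer, and use the result as its closed-state reference.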